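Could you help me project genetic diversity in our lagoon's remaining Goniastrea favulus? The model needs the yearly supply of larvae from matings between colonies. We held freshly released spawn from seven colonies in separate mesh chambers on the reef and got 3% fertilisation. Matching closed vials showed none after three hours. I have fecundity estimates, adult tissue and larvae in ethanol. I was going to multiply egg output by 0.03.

Genotype those larvae first. This coral can self, so the whole 3% could involve no second parent. Blank vials cannot exclude that, since limited evidence suggests selfing can start hours late. Next season, rescore them at six hours.

Type larvae and adults at several hundred SNPs and assign paternity with each mother as a candidate father. Outcrossed larvae carry non-maternal alleles. Your model input is egg output × 0.03 × the outcrossed fraction. Until you have that fraction, run the projection with outcrossed fertilisation ranging from zero to 3%.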